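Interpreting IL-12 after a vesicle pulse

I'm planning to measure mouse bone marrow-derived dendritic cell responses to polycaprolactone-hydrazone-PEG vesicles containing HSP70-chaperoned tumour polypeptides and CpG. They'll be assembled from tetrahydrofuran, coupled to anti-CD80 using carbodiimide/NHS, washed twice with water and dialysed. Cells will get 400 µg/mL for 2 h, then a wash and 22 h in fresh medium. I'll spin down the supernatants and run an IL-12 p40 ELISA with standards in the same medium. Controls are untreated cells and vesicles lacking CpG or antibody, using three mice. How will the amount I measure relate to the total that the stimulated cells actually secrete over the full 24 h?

Let's draw the timeline and mark where p40 could go missing. We discard the first two hours of medium, but the vesicles must first enter endosomes, where acid cleaves the hydrazone and CpG reaches TLR9. Transcription and secretion follow, with most output coming over many subsequent hours. That wash probably costs us a few percent at most, provided we retain loosely adherent cells.

Next, could our materials hide p40 or distort the ELISA? Polycaprolactone can adsorb protein, but PEG limits that, and most of the 400 µg/mL leaves before secretion builds. Assuming ordinary serum-containing medium, other proteins vastly outnumber p40 on the remaining particles and plastic, so the spin should remove little. Tetrahydrofuran and coupling reagents are removed by washing and dialysis, while leftover NHS esters hydrolyse. Free anti-CD80, CpG and HSP70 complexes also leave with the wash. They may change how much the cells secrete, but have no evident way to impair detection, and our standards match the medium.

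Finally, could p40 disappear during the 22 hours? It is fairly stable in culture medium, and dendritic cells have little receptor capacity relative to the nanogram quantities that CpG typically induces. Substantial consumption is unlikely.

So we can multiply concentration by supernatant volume and expect a close, slightly low estimate of total p40 secreted over 24 hours. We should report it as p40, since it includes monomer, homodimer and the subunit in IL-12 and IL-23, and will usually far exceed bioactive IL-12 p70.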